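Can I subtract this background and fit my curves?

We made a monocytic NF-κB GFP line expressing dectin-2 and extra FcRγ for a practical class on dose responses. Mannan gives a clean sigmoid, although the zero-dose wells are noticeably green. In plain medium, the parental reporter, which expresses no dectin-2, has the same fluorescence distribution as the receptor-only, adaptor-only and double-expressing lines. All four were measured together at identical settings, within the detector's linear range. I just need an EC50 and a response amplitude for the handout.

Yes, treat it as ordinary reporter background and fit the curve as usual. Calculate the same summary, such as median GFP, for every replicate well. Then fit response = bottom + (top − bottom) × dose^h / (EC50^h + dose^h), where h is the Hill slope. Report top minus bottom as the amplitude and give a confidence interval for the EC50. You can subtract the zero-dose value for plotting, since a constant offset leaves the EC50 unchanged when the bottom is fitted freely. Check that your highest doses reach a plateau.

A green baseline needs more thought when it appears only after the lectin and extra adaptor are combined. The sensitized receptor may then be recognizing glycans in the culture, and the brighter line may even resolve doses less well. That would justify about two days in mannose, with galactose as a control.

Your parental cells, however, are just as bright without dectin-2, and adding receptor and adaptor changes nothing at rest. The background comes from the host line or its reporter, so sugar competition is unnecessary for your handout.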